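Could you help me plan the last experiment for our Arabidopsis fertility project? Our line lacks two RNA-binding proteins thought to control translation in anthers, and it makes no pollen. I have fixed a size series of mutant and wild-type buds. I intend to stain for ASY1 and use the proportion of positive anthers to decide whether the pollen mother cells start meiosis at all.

Reserve some buds for readouts besides ASY1, because eliminating RNA regulators can leave a marker undetectable in cells that still enter meiosis. In gld-1 gls-1 worms, HIM-3 fails this way, and entry is scored by phospho-SUN-1, diminished nucleoplasmic REC-8 and crescent nuclei. Your line may or may not share the problem.

Stain matched anthers for the meiotic cohesin SYN1, and inspect DAPI spreads for prophase chromosome threads, with wild type alongside. If both indicate meiosis, record entry even where ASY1 is absent. Claim a block only when all readouts support it.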